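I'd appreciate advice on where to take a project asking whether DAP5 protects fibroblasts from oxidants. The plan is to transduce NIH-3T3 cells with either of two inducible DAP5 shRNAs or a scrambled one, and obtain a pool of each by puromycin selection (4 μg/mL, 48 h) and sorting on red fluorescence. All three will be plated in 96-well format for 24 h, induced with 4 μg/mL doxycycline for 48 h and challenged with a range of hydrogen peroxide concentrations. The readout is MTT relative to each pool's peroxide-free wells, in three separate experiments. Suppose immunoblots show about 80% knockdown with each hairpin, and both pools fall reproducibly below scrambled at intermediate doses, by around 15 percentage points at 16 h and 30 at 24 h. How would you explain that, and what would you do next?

Two different hairpins give similar knockdown and the same phenotype, which makes an off-target effect unlikely. A gap at intermediate doses is also what a shift in sensitivity should produce, since low doses spare all the cells and high doses kill them all.

Could selection and sorting simply have produced pools with different peroxide tolerance? That would require both DAP5 pools to end up more sensitive than scrambled by a similar, substantial margin. All three go through the same puromycin treatment and sort, and each should contain many independent integrants, which averages out clonal quirks. The hairpins are also off during drug selection, leaving little opportunity to select for adaptation to DAP5 loss. Unless a pool collapsed to a handful of survivors, this is an unlikely source of a 30-point gap.

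The likely explanation lies in translation. Peroxide suppresses ordinary cap-dependent initiation, while DAP5, an eIF4G relative that lacks the eIF4E-binding site, supports alternative initiation on a subset of mRNAs. Depleted cells may fail to keep making survival or antioxidant proteins. The widening gap between 16 and 24 h fits progressive death or failed recovery, although it does not identify the targets.

Next, restore DAP5 with an shRNA-resistant cDNA, alongside a mutant defective in eIF3 binding, to ask whether protection needs its initiation function. Use annexin V and a membrane-impermeant dye to establish how the cells are being lost. Then run polysome or ribosome profiling with matched total RNA, with and without an intermediate peroxide dose, a few hours into treatment and before appreciable death. Follow up transcripts whose translation under stress depends on DAP5, and test whether restoring their products rescues survival.

I would read your result as good evidence that DAP5 helps these fibroblasts withstand peroxide, and move on to rescue and finding the mRNAs responsible.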